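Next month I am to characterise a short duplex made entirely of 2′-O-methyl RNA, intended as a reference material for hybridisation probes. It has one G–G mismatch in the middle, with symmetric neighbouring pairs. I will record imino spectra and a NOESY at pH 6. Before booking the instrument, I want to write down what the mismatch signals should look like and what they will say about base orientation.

Ordinarily I would predict a strong H1′–H8 NOE for syn and a weak one for anti, but that assumes the lines are sharp. In short DNA and RNA duplexes at pH 5.4, this arrangement can give broad aromatic and NOESY peaks and two upfield iminos, probably through exchange between two Hoogsteen orientations. With my modified sugars and buffer, that is a risk to check.

So I should be ready for faint cross-peaks that cannot settle orientation, and for iminos that are visible without being bonded. Linewidths come first. If H8 is broad, I will follow the aromatic and imino regions over several temperatures well below melting, then take a short-mixing NOESY at the sharpest point. An NOE clearly above those of the Watson–Crick guanines would mean a syn population.

Failing that, I would try N1-methylating one mismatched guanine and seek a downfield C8, requiring the other iminos to stay put because the methyl might force syn.

I will book time for the temperature series and assign anti only from sharp, full-intensity peaks.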